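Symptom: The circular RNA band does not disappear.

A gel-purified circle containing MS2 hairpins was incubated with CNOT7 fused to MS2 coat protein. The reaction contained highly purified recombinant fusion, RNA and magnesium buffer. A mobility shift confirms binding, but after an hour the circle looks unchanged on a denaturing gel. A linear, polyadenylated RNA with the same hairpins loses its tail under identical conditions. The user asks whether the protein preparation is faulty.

The preparation is working, and the intact circle is the expected result. CNOT7 removes adenosines from a free 3′ end, which a covalently closed RNA does not have.

Reasoning from an enzyme's substrate becomes unreliable when the question is protein output in mammalian cells. There, tethered CNOT7 can strongly repress a circle, and even its inactive form represses, possibly by recruiting other machinery. This reaction contains only purified protein, RNA and buffer. It has no cellular partners to recruit and no translation to inhibit, so the ordinary biochemical reading applies.

Keep the protein batch. The shortened linear control demonstrates activity, and the mobility shift demonstrates binding. Record that the circle resists this deadenylase under the conditions used, and do not extend the incubation to force a loss, since that mainly invites nicking by magnesium or trace nucleases. If you need a control showing that the gel can detect circle destruction, digest an aliquot with an endonuclease such as RNase A and run it beside untreated RNA.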